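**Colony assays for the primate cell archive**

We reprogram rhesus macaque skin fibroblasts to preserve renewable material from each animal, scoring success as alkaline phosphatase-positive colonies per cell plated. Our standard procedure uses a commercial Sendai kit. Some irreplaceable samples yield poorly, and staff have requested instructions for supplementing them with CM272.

1. Keep CM272 out of archival Sendai cultures. In human fibroblasts it can prevent all colonies, probably by provoking interferon defenses against the replicating vector.
2. Do not compensate with extra treated plates, because each would face the same loss of reprogramming factors.
3. To use the drug, switch to episomal plasmids, which need no RNA replication. Treat after transfection, titrating from 200 nM for 48 hours.
4. Check spare cells first, because human evidence is sparse and macaques may differ. If treatment raises OAS1, MX1 and MX2, assume Sendai could fail completely.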